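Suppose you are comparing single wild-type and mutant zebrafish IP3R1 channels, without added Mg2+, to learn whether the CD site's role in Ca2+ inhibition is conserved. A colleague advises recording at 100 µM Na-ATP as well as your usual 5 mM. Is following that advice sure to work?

With only 5 mM Na-ATP, an inhibition-defective mutant can appear normal, even at 10 µM IP3. Yes, lowering ATP works for human IP3R1 CD-site mutants in DT40 nuclei. For zebrafish, your comparison will be the test.

1. Record mainly at 100 µM Na-ATP with 1 µM IP3, which uncovers the human defect.
2. Extend Ca2+ from activating levels to well over 10 µM, because the gap appears as wild type declines.
3. Repeat at 5 mM to detect masking, compare genotypes within each level and report both.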